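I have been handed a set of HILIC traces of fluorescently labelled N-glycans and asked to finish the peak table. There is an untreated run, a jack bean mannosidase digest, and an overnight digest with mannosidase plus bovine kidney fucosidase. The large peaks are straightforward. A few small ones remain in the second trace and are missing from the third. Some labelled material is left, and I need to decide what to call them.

I can't write "fucosylated" yet. Kidney fucosidase may carry up to about 0.2% β-N-acetylglucosaminidase. Overnight, that could remove a terminal GlcNAc and let mannosidase consume a minor glycan that never had fucose. This route is likely but unproven, so I need independent evidence. I'll treat a fresh aliquot with glucosaminidase alone and compare it with the untreated run, since a shift would reveal terminal GlcNAc. Fucose could be there too, so I'll also get masses: fucose adds 146.06 Da and GlcNAc adds 203.08 Da. Until then, these peaks stay out of my fucosylation total.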